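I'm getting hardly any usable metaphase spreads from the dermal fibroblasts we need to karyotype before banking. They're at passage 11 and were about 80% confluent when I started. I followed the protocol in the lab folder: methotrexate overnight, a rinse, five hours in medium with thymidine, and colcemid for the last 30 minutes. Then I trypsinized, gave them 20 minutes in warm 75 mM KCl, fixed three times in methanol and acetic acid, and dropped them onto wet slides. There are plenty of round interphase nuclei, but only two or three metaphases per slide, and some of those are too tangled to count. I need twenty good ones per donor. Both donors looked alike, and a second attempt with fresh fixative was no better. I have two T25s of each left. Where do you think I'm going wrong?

Most likely too few cells are dividing. Fibroblasts starting at 80% confluence are becoming contact inhibited by harvest, and 30 minutes of colcemid catches very few. The methotrexate timing also looks borrowed from a blood protocol, so you may be missing the mitotic wave.

Split one T25 per donor 1:3 and keep the other in reserve. Skip the methotrexate and thymidine, feed the day before, and harvest at 50 to 60% confluence, when you can see rounded, shiny doublets. Use 0.1 µg/mL colcemid, trying two hours in one flask and four in another, since longer exposure gives more metaphases but shorter chromosomes. Save the medium and PBS rinse and spin them down with the trypsinized cells. Mitotic cells detach easily, so you may have been pouring them away.

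The tangling should ease as the chromosomes shorten. Check one test slide under phase contrast, and if spreads are still tight, dilute the suspension and slow the drying, aiming for about 50% humidity. If that fails, extend the KCl to 25 or 30 minutes next harvest.

Look at the flasks after colcemid. Plenty of rounded cells but few spreads means harvest losses, while hardly any means poor growth. In that case, test for mycoplasma, try overnight colcemid at 0.01 to 0.02 µg/mL, or thaw an earlier passage if available, especially if the cells look large and flat.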